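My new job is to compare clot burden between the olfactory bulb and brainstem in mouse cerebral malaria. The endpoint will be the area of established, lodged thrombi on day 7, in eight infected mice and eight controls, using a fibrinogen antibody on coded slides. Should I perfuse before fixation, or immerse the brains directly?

Biased scoring would be most people's first concern, but the slides are coded.

I also notice that one option measures only what survives a rinse. That gives an undercount when some of the wanted material is weakly attached. Around day 3 in this model, coagula are mobile and transient, and flushing probably removes them. If I were dating onset, I'd need to avoid perfusion.

My endpoint, however, is established thrombi, which stay lodged and for which ordinary perfusion works. The flush will also remove plasma fibrinogen that my antibody would otherwise stain.

I'll perfuse every mouse identically, set thresholds from the controls, and compare thrombus area between the two regions within each animal.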